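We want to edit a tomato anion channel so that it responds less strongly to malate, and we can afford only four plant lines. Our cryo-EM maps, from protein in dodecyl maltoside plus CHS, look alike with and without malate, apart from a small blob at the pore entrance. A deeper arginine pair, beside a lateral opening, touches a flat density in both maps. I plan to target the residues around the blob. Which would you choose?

I would hold off choosing, because that deeper pair may be the real sensor. The flat density could be your CHS, cholesteryl hemisuccinate, whose succinate can stand in for malate. Being enriched in micelles, it can stay put and favor a lipid-blocked pore while malate binds incidentally at the entrance. You could spend all four lines on the wrong site.

See whether CHS fits that density. Then put your main effort into a new batch made entirely without it, changing nothing else, and freeze it with and without malate. Sort particles by what occupies the pore and lateral openings, using no symmetry and equal care for each dataset. Keep small classes, as the unplugged ones may be scarce.

Shortlist residues that contact malate in any unplugged class. Patch-clamp those mutants alongside your entrance mutants, and take forward the ones that still conduct but need more malate. Those recordings matter because CHS competition has been inferred for only one channel. Should the new maps be unchanged, try bilayers and voltage.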